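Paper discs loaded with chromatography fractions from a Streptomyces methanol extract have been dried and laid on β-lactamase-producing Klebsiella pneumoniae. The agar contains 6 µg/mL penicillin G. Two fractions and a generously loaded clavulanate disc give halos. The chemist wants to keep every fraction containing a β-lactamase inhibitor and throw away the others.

Halos require penicillin to outlast the enzyme. A dilute inhibitor leaves some enzyme working, probably enough for a small penicillin load but not a large one. Raising the load should therefore expose activity whose absence a strong clavulanate disc cannot establish. Before discarding fractions, test each at 0, 6 and 60 µg/mL, requiring confluent lawns and inactive solvent discs. Keep those with penicillin-dependent halos, even at 60 alone. Halos at zero indicate antibiotics, which may mask inhibitors. Because 60 is only a provisional choice, check it with diluted clavulanate.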